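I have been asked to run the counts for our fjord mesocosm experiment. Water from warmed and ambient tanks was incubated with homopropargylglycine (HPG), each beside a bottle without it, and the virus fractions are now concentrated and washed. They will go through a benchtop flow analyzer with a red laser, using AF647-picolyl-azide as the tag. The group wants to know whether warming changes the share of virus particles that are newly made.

An analyzer, like a sorter, barely sees virions, so a 30-minute click could leave new ones uncounted. I'll start with six hours, which can raise brightness and reduce background. The dye stays at just 0.1 µM, with 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of sodium ascorbate and aminoguanidine. Bubbling everything with argon will preserve Cu(I), and the nearly full, capped tubes can sit in darkness at room temperature. This timing isn't a proven optimum, so I'll check both durations against matching no-HPG controls at fixed settings.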